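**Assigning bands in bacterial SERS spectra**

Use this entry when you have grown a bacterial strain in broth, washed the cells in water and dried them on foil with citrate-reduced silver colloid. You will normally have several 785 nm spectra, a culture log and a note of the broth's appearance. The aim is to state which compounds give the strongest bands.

The cells were dried on the silver, which apparently releases their contents. A normally secreted pigment can thus outweigh purines despite washing. In *Pseudomonas aeruginosa*, pyocyanin may dominate late exponential cells yet be insignificant in cells from older, blue-green broth.

1. Inoculate at optical density 0.15 and harvest near 3, 6 and 24 hours, because colour does not reveal what cells hold.
2. Adjust harvests to optical density 0.3 and plate to confirm, because density alters patterns beyond what normalisation corrects.
3. For comparable spots, wash 1 mL of cells three times, add 80 µL of colloid and dry 10 µL drops for 90–180 minutes.
4. Average across the ring, since deposits are uneven.
5. Match whole spectra to pigment and nucleobase standards, since either may dominate.
6. Measure colloid, medium, filtered final wash and undried cell–colloid supernatant to distinguish carry-over from release.
7. Run triplicates on three days to find a reproducible harvest time.

The release explanation is inferred from one laboratory's work, so establish timing for each strain and medium.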